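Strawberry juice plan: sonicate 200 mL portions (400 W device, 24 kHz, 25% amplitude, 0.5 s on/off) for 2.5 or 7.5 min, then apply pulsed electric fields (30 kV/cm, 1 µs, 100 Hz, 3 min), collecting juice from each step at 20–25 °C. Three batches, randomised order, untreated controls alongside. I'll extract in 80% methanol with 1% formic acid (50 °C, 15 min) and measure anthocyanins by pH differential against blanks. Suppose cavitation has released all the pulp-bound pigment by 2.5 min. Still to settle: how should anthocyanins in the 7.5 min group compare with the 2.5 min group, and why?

Anthocyanins in the 7.5 min group should be about the same as in the 2.5 min group or somewhat lower, with no further gain.

Once all the bound pigment is free, the extra five minutes has nothing left to release. Cavitation continues, however, and collapsing bubbles generate hydroxyl radicals and hydrogen peroxide, which can oxidise dissolved anthocyanins. The pH differential method counts intact monomeric pigment, so any such breakdown lowers the reading. Radical production is modest at 24 kHz, and pulsing means only 2.5 min of additional active sonication, so the loss will probably be small and may fall within the scatter of three batches. Both groups receive the same electric field treatment, which also has no bound pigment left to free.

Could the longer run lose pigment simply by getting hotter? Appreciable thermal loss within minutes would need temperatures of roughly 60 °C or more, and the juice comes off each step at 20–25 °C. Any brief warming near the probe or electrodes is a much smaller bulk exposure than the 15 min extraction at 50 °C that every sample receives, controls included. Heating of the juice is therefore too slight to explain a difference between the groups.

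For anthocyanin yield, 2.5 min is sufficient, and a reproducible drop at 7.5 min would be reasonably read as oxidation during the extra sonication.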